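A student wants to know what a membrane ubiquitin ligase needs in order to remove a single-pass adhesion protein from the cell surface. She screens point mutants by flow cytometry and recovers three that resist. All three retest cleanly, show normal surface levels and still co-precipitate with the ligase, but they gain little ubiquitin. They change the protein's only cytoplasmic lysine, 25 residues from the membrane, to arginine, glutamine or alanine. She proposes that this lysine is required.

Question 1. When can resistant mutants give a false impression that a native residue is needed?

This happens when the new side chain causes trouble in a region that only has to be permissive. In a transmembrane helix, even a conservative change can block downregulation although the original side chain is dispensable. Hits there call for replacing the whole segment with polyvaline before claiming a requirement.

Question 2. Does that concern apply to her mutants?

No. Her changes lie far out in the tail and remove its only lysine, the usual attachment site for ubiquitin. None of the three replacements can serve that purpose, so a known chemical function has been lost. She makes no claim about the helix, and replacing it would not test her proposal.

Question 3. How should she proceed?

She should take the ordinary reading and report that the lysine is required for efficient downregulation, most likely as the ubiquitin acceptor. She can show surface staining with and without ligase beside the ubiquitination and co-precipitation results. Mapping the modified residue by mass spectrometry would confirm the attachment site directly.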